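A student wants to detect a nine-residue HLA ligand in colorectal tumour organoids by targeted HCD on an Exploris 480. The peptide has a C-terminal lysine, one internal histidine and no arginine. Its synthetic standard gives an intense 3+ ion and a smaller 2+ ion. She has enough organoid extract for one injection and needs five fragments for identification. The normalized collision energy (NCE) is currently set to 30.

Question 1. What energy should she expect each ion to prefer?

The Arg, Lys and His count is two, since the N-terminal amine is ignored. For 2+, she should start at 26 to 30. The 3+ exceeds the count, leaving a proton that probably assists cleavage, so the mid-teens are a sensible guess. This gap of ten or so units is only a rough guide.

Question 2. Would 22 be safer, given that she needs five fragments?

No. Even the fifth strongest fragment can peak at about half the default. Going higher may consume more precursor while destroying the long fragments she needs.

Question 3. How can she check without spending her extract?

She infuses the standard and tests both ions at NCE 4, 6 and onward to 42, with five scans each in random order. She averages replicates, excludes precursor-derived ions and fragments under three residues, and picks the energy maximizing absolute fifth-ranked intensity, with lower signal on either side. She then confirms the dominant charge by LC-MS and records a reference spectrum.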